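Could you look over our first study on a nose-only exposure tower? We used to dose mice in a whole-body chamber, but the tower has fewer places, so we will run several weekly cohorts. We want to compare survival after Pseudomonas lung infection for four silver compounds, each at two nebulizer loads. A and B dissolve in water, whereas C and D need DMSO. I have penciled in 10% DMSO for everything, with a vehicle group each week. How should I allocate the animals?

Change the solutions before you allocate anything: A and B belong in sterile water at both loads. The tower still delivers solvent and drug to the lung together, and inhaled DMSO may cost a silver compound most or all of its protection at the higher load. Your vehicle group inhales no silver, so it would give you no warning, and you could reject your best treatment.

For C and D, start in DMSO and add water until you reach the smallest percentage that keeps both dissolved at the higher load. That becomes your second vehicle.

In every weekly cohort, include infected shams for both vehicles. If the blank solutions need ions to aerosolize, add about 1 mM phosphate buffer.

Next, add A and B in the DMSO vehicle as bridging arms, ideally at both loads. If places run short, give up the lower-load bridges first, since they can look reassuring even when the higher load fails. Randomize animals so that each bridge runs in the same weeks as its water counterpart. Otherwise, a change in the inoculum could pass for a solvent effect.

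For the analysis, subtract the matching sham's survival from each arm's survival. Then, for A and B at each load, subtract the benefit in water from the benefit in DMSO and put a confidence interval on the difference. Compare the shams and fit a survival model with a dose-by-vehicle term, stratified by cohort. A wide interval leaves the question open, even if the shams agree and the term is nonsignificant.

If the vehicle matters, rank A against B and C against D. Any other pairing compares formulations. Should C or D do worse at the higher load, test airway cell toxicity and consider a DMSO-free preparation before dropping it.

This concern rests on limited evidence. If your bridges rule out an important difference, later tower studies can share one vehicle.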